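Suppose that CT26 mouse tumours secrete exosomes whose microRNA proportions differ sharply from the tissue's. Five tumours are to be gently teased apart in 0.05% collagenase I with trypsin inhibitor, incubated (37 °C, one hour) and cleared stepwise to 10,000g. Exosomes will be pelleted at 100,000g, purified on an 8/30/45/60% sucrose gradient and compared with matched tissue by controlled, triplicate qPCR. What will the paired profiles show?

The microRNA of interest starts inside vesicles between tumour cells. Teasing and collagenase release these, while their membranes protect the cargo from RNases during the hour's incubation. Some remain trapped in the matrix or are taken up again, which mainly costs yield.

Broken cells could add intracellular vesicles at this stage. However, gentle digestion leaves most cells intact, and clearing to 10,000g removes cells, nuclei and most large organelles, including most intact multivesicular bodies. Any small vesicles freed from those bodies are largely exosome precursors with similar cargo.

The 100,000g spin leaves most soluble microRNA behind but collects some ribosomes and protein aggregates. The gradient separates much of this denser material from exosomes, which gather around the 30/45% interface. Some cellular membranes will accompany them and pull the profile towards that of tissue. Even if these supplied a fifth of the microRNA, a tenfold enrichment would remain roughly eightfold, although a tenfold depletion would shrink to between threefold and fourfold. Erasing the contrast would require contaminants to dominate, which is unlikely here.

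After extraction and qPCR, the paired profiles should therefore differ clearly, with some microRNAs enriched and others depleted in exosomes relative to matched tissue. Contamination may soften these differences, but their directions should hold.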